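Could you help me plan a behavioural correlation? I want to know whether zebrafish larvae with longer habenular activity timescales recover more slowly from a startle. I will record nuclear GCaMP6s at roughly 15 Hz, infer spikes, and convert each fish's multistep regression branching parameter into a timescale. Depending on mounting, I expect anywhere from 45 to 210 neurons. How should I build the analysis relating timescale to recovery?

First establish whether your ranking of fish depends on cell yield. In these recordings, the estimated branching parameter m drops when fewer neurons are included. Your timescale, τ = −Δt/ln(m) for frame interval Δt, drops with it. Mounting could therefore blur a real correlation, or create one if yield happens to track behaviour.

Before opening the startle scores, take repeated random samples of each fish's neurons at a series of sizes. Refit m for each sample and graph the mean against size.

Should those graphs be flat throughout your range of yields, correlate the all-neuron timescales with recovery.

Should they keep rising, regard m and τ as possible lower bounds. I would first try giving every fish the same number of neurons, as many as practical, averaging m over draws and converting to τ. Rerun the correlation there and at a few other numbers. This loses cells and low-yield fish, and some bias tied to the true m may remain. Publish both the equal-count and all-neuron correlations, and base your interpretation on whether the relationship persists.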